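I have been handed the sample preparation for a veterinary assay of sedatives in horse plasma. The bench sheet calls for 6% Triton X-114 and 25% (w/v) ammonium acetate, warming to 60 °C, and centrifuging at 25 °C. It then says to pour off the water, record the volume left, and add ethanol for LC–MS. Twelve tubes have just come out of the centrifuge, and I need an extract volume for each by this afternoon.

With this much salt, my surfactant phase may sit between two aqueous layers. Pouring would leave the bottom one behind, inflating my volume and carrying salt into the assay. I cannot assume the layer order in horse plasma, so I will first count the layers and find the viscous one. If there are three, I will decant the top, lower a microsyringe to the tube bottom, and slowly draw off the liquid beneath the surfactant. Only then will I record the volume and add ethanol.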